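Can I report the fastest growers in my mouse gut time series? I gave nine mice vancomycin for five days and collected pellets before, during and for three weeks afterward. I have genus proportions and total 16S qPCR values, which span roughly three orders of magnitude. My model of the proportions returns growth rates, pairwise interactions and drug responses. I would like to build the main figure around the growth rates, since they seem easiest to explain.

Hold that figure until you have computed `var(total / mean(total))` on your unlogged qPCR values. A result around 1 or higher means you should leave the growth rates uninterpreted. Well below 1, they should agree reasonably with an absolute fit.

A log-ratio Lotka-Volterra model treats total load as fixed. You might expect only interactions to suffer, since theirs is the only term that load multiplies. Yet when load swings widely, growth can lose all correspondence with the absolute estimates. Interactions survive reasonably well, and drug responses survive best. Perhaps the intercept soaks up the missing load effect, but that explanation is untested.

The evidence is sparse, with none at much larger variances, so use your totals to check. Multiply proportions by mean-scaled totals and regress log-abundance changes per day on the preceding abundances and vancomycin exposure. Use ridge for both models, tuning on held-out mice. Subtract your reference genus's parameters from the absolute ones, then correlate the models for each coefficient type separately.

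If the variance is high, center your figure on vancomycin responses, labeled as differences from the reference.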